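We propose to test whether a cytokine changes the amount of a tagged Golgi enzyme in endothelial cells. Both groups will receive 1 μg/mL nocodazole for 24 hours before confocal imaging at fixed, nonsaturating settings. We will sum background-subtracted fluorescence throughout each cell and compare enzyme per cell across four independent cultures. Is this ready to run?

Review. The signal will lie in scattered objects that may each contain several units, and dividing by the number of such objects overstates what one unit holds. After nocodazole, about half the Golgi spots can be dimers, inflating per-stack estimates 1.5-fold. Labs differ on this, so per-stack studies should check object lengths against a unit of about 0.6 μm.

This proposal, however, never divides by a spot count. Two stacks contribute the same fluorescence to a cell's total whether they lie together or apart. No stack counting or pairing correction is required. Run it as written, summing over each whole cell and comparing the culture means.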